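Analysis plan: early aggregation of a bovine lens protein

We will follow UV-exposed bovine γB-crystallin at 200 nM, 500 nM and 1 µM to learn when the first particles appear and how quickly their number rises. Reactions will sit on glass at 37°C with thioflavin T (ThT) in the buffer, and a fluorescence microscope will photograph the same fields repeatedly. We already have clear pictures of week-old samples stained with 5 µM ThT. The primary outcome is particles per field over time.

The working ThT concentration will be the lowest that detects growing particles, provisionally 1 µM. Our staining recipe cannot justify a dose, because those samples had aggregated before meeting the dye. ThT present during assembly can lower the very count we are measuring. Dilute full-length p53 can be inhibited by just 10 µM, whereas 1 µM reveals its aggregates without significant disturbance. That guidance rests on one protein, so crystallin needs its own validation.

At the lowest crystallin concentration that aggregates measurably, we will incubate reactions with 0, 0.5, 1, 5 and 10 µM ThT. All will be adjusted to 10 µM immediately before endpoint imaging, since brighter staining could otherwise conceal a loss of particles. We will adopt the lowest dose that allows live detection and matches the dye-free incubation in particle count, area and intensity. It will apply at all three protein concentrations, whether or not it provides a molar excess.

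Faint images will first be improved by averaging about 50 frames of 50 ms and bandpass filtering.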